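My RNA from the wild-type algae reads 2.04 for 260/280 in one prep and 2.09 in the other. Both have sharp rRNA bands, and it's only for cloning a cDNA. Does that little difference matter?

No, that difference doesn't matter. Clean RNA reads about 2.0 to 2.1, and a shift of 0.05 is within what you get from small differences in pH, concentration or blanking. The sharp rRNA bands tell you more, and both preps are fine for cloning.

Use whichever is more concentrated and keep the other at minus 80 °C as a backup. From there, I would do this:

1. Reverse transcribe about 1 µg with oligo(dT). If the transcript is GC-rich, as in Chlamydomonas, heat the RNA and primer to 65 °C for five minutes, chill, and use a thermostable enzyme at 50 to 55 °C.
2. Amplify 1 to 2 µL of cDNA in a 50 µL reaction with a proofreading polymerase for 30 to 35 cycles. GC buffer or 3 to 5% DMSO helps with GC-rich templates.
3. Clone the band of the expected size and sequence two or three clones, which will catch PCR errors or a retained intron.

If the transcript is long or scarce and the band is weak, prime the RT with a gene-specific primer or amplify it as two overlapping pieces. Placing your PCR primers in the UTRs for a first round also lets you follow with a nested reaction using your cloning primers.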